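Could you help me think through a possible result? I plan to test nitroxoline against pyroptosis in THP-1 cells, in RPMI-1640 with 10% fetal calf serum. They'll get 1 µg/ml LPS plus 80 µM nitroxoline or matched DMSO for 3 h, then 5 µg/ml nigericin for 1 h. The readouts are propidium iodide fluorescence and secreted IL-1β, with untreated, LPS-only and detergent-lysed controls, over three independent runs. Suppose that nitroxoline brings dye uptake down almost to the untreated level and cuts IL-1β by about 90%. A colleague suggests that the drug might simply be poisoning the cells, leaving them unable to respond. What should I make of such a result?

If this result proved misleading despite good controls, the likely gap would be that none of those controls contains nitroxoline. The question is what the drug alone could do to lower both readouts.

Outright killing fits poorly. Cells with damaged membranes admit propidium iodide, so lethal toxicity would tend to raise the signal, whereas here it stays near the untreated level even after nigericin. Subtler poisoning, such as energy depletion with intact membranes, is possible for a metal chelator at 80 µM. However, it would have to disable nearly all the cells within three hours while making almost none leaky by four. That is a less likely explanation, although dye exclusion alone does not establish metabolic health.

Optical interference could hide dead cells, since nitroxoline is yellow and the lysed control would not reveal this. Its absorption lies mainly in the blue, however, away from the usual propidium excitation near 535 nm and emission near 617 nm. Almost complete masking is improbable and would not explain the independent fall in IL-1β.

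The more credible ambiguity is timing. Nitroxoline is present throughout LPS priming, so it could reduce production of pro-IL-1β and account for much of the cytokine decrease. That explains the dye result less readily, because THP-1 cells can undergo considerable nigericin-induced pyroptosis with little priming. Protection of the membrane therefore suggests an additional effect on activation or execution.

The result is best read as real suppression of nigericin-induced pyroptosis and IL-1β release, with simple poisoning unlikely. It does not yet show that NLRP3 is the direct target. An ATP measurement in drug-only wells at four hours would address the colleague's remaining concern, and adding nitroxoline after priming, shortly before nigericin, would help locate the inhibited step.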